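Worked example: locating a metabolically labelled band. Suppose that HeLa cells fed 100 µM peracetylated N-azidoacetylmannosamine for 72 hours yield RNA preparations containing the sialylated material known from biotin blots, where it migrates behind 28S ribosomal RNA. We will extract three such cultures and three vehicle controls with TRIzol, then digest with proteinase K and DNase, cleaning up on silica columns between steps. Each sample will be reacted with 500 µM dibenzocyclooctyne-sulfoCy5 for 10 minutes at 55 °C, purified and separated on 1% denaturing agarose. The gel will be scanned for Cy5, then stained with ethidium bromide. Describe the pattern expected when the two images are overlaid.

The three labelled cultures should each show a broad Cy5 band above the 28S ribosomal RNA, closer to the wells, in a region with little or no ethidium staining. The three vehicle controls should lack that band. Ethidium should give the same pattern in all six lanes: strong 28S and 18S bands, with small RNAs running further ahead. In the overlay, the main Cy5 signal therefore sits apart from the bulk RNA.

The signal arises because cells convert the azido sugar into azido sialic acid and incorporate it into glycans, which then react with the strained alkyne on the dye. Vehicle-treated cells contain no azide, so their lanes should show only faint background. The labelled material is scarce compared with ribosomal RNA, which explains why it can be clear in the Cy5 scan without a matching ethidium band. Variation in its glycans makes the band broad.

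Could exchanging biotin for sulfoCy5 move the band or reveal something different? Both probes use the azide as their attachment point, so they label the same pool of molecules. Each tag adds roughly a kilodalton, about the mass of three nucleotides, and the dye brings only a little negative charge. That is far too small a change to carry this material past 28S, an RNA of about 5,000 nucleotides, on a 1% agarose gel. In a biotin blot, transfer and streptavidin detection come after separation, so omitting them cannot alter migration either. Scanning directly avoids transfer losses and may change the relative brightness, but the position should hold.

That position is an apparent mobility, since glycosylated material need not run according to an RNA ladder. With 28S as the landmark, the expected result is a slower Cy5 band in all three azido-sugar lanes and in none of the controls.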